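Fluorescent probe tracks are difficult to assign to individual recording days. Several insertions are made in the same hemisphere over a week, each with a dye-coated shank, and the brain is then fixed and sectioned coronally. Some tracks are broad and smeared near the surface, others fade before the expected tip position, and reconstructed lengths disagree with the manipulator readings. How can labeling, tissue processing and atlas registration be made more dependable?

Use fewer tracks per color, and make each identifiable by position. Alternate DiI, DiO and DiD, space entries at least 300 to 500 µm apart, and photograph each against the vessels.

Surface smearing usually means excess dye, while faint tips suggest it washed off early. Apply several thin coats of 1 to 2 mg/mL dye, mainly near the tip, drying between coats, and insert at 2 to 5 µm/s.

Perfuse promptly, postfix overnight in 4% PFA, and cut ordered 50 to 100 µm vibratome sections. Avoid detergents and solvents, or use fixable CM-DiI.

Reconstruct in 3D with SHARP-Track or HERBS, correcting for cutting angle. Shrinkage and dimpling distort length, so take the trajectory from the dye and anchor depth to electrophysiological landmarks, such as white matter.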